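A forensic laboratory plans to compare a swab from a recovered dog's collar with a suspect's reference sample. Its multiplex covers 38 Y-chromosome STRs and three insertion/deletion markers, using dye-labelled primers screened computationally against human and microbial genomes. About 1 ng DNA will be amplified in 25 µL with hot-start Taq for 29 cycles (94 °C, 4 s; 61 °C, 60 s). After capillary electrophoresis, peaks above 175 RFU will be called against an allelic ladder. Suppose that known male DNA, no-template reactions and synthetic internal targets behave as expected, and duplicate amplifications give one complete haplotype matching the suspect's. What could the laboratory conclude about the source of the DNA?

The obvious reading is that the collar carries human male DNA with the same Y haplotype as the suspect. The profile is complete and reproducible, and the controls support it.

A collar will also carry plenty of dog DNA, along with oral and soil microbes, and the computational screen did not include the dog genome. Could these have supplied the peaks? Non-human DNA would need to bind both primers of a pair at 61 °C and yield a product of the right length and dye colour to fall in an allele bin. That might happen occasionally, giving an isolated extra or off-ladder peak. To explain this result, however, it would have to happen across 38 STRs and three insertion/deletion markers, each time reproducing the suspect's allele. That is not credible, and a single clean haplotype gives no sign of such products.

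The laboratory can report that the suspect cannot be excluded as the source, with the weight of the match estimated from a relevant Y-haplotype population database. As with any Y-STR match, his paternal-line male relatives may share the haplotype, and the profile does not reveal when or how the DNA was deposited. The straightforward reading holds: this is human male DNA, consistent with the suspect or another man who shares his haplotype.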